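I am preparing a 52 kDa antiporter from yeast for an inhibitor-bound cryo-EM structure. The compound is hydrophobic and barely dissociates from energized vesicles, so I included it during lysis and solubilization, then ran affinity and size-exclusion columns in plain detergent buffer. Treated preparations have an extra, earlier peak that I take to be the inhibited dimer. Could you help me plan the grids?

First, dose the purified protein. Tight binding in energized vesicles does not guarantee occupancy after drug-free columns, yet an inhibitor may still bind in detergent without a gradient.

1. Start with 100 µM inhibitor, in molar excess, for two hours on ice. Tight binding can survive one further drug-free sizing run and concentration.
2. Identify the earlier peak. It could contain a captured yeast complex, so the shift proves neither binding nor dimerization. Look for color and extra gel bands, and search mass spectrometry data against the yeast proteome.
3. Consider keeping a homogeneous host complex, since its mass helps alignment. If early drug promotes it, dose during extraction to obtain the particle and again afterward to fill the site.
4. Test any partner by colocalization and co-immunoprecipitation, and compare with partner-free structures for distortion.

This advice rests on one truncated transporter, and other labs' results are mixed. Check it by freezing grids with and without the late dose. Start the early-only sample from an empty, resting-state model, and build inhibitor only where density supports it.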